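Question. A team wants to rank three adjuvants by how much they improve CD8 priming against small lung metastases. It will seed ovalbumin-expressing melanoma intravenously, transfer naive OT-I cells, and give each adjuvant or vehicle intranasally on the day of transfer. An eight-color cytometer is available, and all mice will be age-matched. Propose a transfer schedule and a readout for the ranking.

Model answer. The team will measure improvement over a baseline that it creates by an intervention. If that intervention briefly supplies the same help as the treatment, little room remains for a benefit to show. A marker of a step that already works would hide a benefit too.

Here, dying cells from the tumor injection may act as an adjuvant themselves. Vehicle controls transferred on day 1 could respond so well that a useful compound is discarded.

The deficit worth correcting appears later. Within a week, small nodules can induce CD69 normally but little IFNγ, even when growth is stable and nodes are free of tumor. The strong initial response is probably an artifact. The deficit's cause is unsettled, so no adjuvant is certain to help.

Because not every laboratory sees this pattern, first compare untreated day 1 and day 7 transfers, checking CD69 at 24 hours against unchallenged mice. If it holds, run the screen with day 7 transfers and keep day 1 as a positive control. Rank by intracellular IFNγ five days after transfer, following five hours of peptide restimulation.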